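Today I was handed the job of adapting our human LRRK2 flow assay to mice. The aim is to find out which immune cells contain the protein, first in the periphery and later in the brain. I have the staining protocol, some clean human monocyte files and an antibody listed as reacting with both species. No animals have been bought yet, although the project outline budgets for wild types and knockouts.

Before buying, I need to ask whether there will be enough protein to see. Mouse macrophages in culture have about a fifth of the human level, so wild types could match knockouts however many clones I try. I will order mouse Lrrk2 BAC transgenics (JAX 012466) for their human-like levels, plus knockouts and a few nontransgenic littermates. The precedent is slim, so I will check separation on spleen first. My readout will be transgenic minus knockout median for each population, reported as overexpression. For native levels, I will immunoblot.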